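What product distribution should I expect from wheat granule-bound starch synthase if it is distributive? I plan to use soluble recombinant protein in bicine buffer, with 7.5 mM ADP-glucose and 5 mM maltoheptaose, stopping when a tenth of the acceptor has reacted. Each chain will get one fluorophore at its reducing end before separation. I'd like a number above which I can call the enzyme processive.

**Best answer:** Unequal detector response to long and short chains would usually be the first concern, but one label per chain gives you essentially molar peak areas.

The harder part is that your first product competes with the starting material for the enzyme. In any sequence of repeated additions, the amount that takes a second step depends on how well it competes. At low conversion x, with products reacting r times as fast as the acceptor, roughly rx/2 of them are extended again with no processivity at all.

With equal rates, your number would be about 5%. But the barley enzyme, whose activity is almost flat from three to seven glucose units (DP3 to DP7), is close to three times faster on DP8, your first product. That would raise the figure to roughly 14%. Barley also seems to become modestly processive at DP8, so both effects could feed the same peaks. The switch is unexplained, and for wheat it is only a suspicion, but a 5% cutoff could have you crediting a rate preference to chain retention.

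No cutoff on DP7 alone is trustworthy until you know how its products react. Compare initial rates for each length at 10 mM acceptor and 1 mM donor to locate any step, and get relative rates, k, at subsaturating acceptor. Run time courses on maltotriose and on DP8 or longer, at or above the step. Calculate the expected concentrations from dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), and compare at equal glucose incorporation. Finally, plot the long acceptor's fraction of multiply extended products against conversion. It should extrapolate to zero for a distributive enzyme, whereas a positive intercept supports processivity.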